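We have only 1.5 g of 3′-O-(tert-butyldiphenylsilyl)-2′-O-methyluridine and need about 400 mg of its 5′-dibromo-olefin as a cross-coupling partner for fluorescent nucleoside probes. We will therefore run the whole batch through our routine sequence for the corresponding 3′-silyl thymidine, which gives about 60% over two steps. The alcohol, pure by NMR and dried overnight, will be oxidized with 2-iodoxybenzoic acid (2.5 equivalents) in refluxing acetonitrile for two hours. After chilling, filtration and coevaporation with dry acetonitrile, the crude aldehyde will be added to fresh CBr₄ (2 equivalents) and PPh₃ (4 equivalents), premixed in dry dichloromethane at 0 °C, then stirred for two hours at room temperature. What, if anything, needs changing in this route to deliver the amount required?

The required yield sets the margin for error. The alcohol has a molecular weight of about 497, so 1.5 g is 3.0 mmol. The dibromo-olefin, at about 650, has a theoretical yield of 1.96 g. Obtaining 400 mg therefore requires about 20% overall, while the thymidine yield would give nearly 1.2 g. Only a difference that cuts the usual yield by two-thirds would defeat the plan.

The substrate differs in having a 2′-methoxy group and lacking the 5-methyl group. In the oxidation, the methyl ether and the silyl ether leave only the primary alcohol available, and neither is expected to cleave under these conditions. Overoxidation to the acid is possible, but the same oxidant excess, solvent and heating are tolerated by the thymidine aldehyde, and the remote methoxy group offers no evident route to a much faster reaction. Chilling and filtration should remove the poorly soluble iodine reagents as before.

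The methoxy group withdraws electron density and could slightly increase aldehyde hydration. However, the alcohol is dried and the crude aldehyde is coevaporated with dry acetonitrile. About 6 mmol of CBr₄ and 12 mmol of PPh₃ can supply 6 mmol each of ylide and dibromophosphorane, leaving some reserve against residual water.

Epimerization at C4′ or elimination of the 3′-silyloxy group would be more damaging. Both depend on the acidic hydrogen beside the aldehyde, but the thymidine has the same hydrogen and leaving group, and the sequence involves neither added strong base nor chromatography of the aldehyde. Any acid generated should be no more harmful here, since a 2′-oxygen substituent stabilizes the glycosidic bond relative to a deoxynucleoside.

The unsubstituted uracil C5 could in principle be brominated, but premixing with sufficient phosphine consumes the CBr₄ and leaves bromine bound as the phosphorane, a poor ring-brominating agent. There remains the question of whether the unprotected base can react with the aldehyde in its own molecule. Thymidine is an imperfect guide to this, since an intramolecular reaction depends on conformation and the 2′-methoxy group shifts the sugar towards C3′-endo.

Structure alone predicts neither the occurrence nor the extent of such a reaction. What is known is empirical: 2′-O-methyluridines with a free N3–H tend to give extremely little dibromo-olefin, forming instead a polar product that further heating does not convert. Support for this is limited and the conformational account remains a hypothesis, but N3-benzoylation restores a yield of about 50% over the two steps.

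The route should therefore include base protection. The 5′-hydroxyl is first dimethoxytritylated to prevent esterification, and N3 is acylated with benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine for 3–4 hours at room temperature. Acid detritylation then releases the alcohol for the planned sequence. An overall yield near 30% would provide about 0.9 mmol where 0.62 mmol is required, with the benzoyl retained through coupling and removed afterwards with ammonia. A 50 mg trial of the protected alcohol, examined for polar byproduct and the 1:2:1 dibromide mass pattern, should precede the main run.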